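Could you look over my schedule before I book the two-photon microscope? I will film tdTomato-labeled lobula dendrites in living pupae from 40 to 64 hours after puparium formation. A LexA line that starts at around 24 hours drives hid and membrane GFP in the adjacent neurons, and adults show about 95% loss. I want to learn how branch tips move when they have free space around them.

Hold the booking until you know when that space becomes free. Killing pupal neurons with Hid and clearing them can take days, so something like half their membrane signal could still be there in your final frame. Here is my plan.

1. Add a LexA line active by about 4 hours, a day and a half before filming. It may remove far more during your movie despite giving the same adult result.

2. For each line, fix ablated pupae and siblings lacking hid at 40, 52 and 64 hours, plus adults, and counterstain the neuropil.

3. Divide mean GFP by mean counterstain at matched position and depth. Average these ratios by group, divide the ablated average by the same-age control average, and subtract from one to obtain loss.

4. Film the line with the highest loss over those hours, provided its layers and inputs are normal. Compare tip behavior with the other line, since a weaker response there suggests residual contact.

My estimate of half is thinly supported outside T4 neurons, so let your fixed series decide.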